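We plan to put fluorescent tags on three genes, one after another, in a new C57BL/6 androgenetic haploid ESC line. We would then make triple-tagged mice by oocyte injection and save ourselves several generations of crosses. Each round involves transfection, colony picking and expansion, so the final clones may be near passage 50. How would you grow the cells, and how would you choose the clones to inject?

Settle the medium before the first edit. Over that many passages, cells in serum-based a2i/LIF lose paternal methylation at the H19 and IG differentially methylated regions, and yield fewer pups. Serum-free derivation won't help, as the outgrowths fail on passaging.

Use feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF throughout. Establish zona-free blastocysts in DMEM with 15% fetal bovine serum, glutamine, nucleosides, nonessential amino acids and β-mercaptoethanol. One or two passages later, transfer the cells permanently to serum-free N2B27 (DMEM/F12, Neurobasal, N2, B27 and 2 mM GlutaMAX). Both regions then stay highly methylated to around passage 60. Enrich for haploids by regular sorting.

Bisulfite-sequence both regions and bank the parental line. Test again roughly every ten passages and after each round of tagging. Expect a minority of subclones to have reduced H19 methylation, and sibling clones can differ severalfold in birth rate in line with their methylation. Carry forward only correctly tagged haploid clones that are highly methylated at both regions.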